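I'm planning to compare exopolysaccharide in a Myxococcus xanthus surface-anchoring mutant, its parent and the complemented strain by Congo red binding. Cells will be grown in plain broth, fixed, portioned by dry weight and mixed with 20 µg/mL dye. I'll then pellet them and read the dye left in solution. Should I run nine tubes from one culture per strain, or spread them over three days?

Clumping often spoils comparisons based on optical density, but matching by dry weight avoids that. The other thing to examine is the stain's direct contact with your specimen, since a probe can change a living system while reporting on it. In agar, this much Congo red can inhibit envelope mutants, whose scanty growth then resembles an exopolysaccharide defect, complete with rescue by complementation.

That requires cells to be growing in the dye. Yours will be dead and already portioned when they meet it, so sensitivity cannot change the amount of material in a tube.

Replicate as you would for any binding assay. Grow independent cultures on three days, with three tubes per strain each day and the usual dye-only blank. Average each day's tubes and treat the three cultures as your replicates.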